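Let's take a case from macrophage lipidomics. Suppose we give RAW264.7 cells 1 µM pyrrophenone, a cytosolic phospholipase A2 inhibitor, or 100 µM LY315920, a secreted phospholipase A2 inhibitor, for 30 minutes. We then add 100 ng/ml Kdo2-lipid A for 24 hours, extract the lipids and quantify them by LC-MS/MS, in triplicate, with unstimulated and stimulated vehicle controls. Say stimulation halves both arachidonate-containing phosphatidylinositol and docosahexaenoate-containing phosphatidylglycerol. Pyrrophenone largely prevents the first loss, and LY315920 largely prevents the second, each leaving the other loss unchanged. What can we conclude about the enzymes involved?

We might wonder about selectivity, especially with LY315920 at 100 µM. However, if either drug blocked the other's target, or phospholipases A2 generally, we would expect it to protect both lipids. Each instead protects one and leaves the other loss untouched. Misassignment would require a third enzyme that happens to share one drug's sensitivity, and we have little reason to invoke one: the cytosolic enzyme prefers arachidonate, and secreted enzymes favour anionic lipids such as phosphatidylglycerol. We conclude that stimulation engages two separable activities, with cytosolic phospholipase A2 driving most of the loss of arachidonate-containing phosphatidylinositol, and a secreted phospholipase A2 driving most of the loss of docosahexaenoate-containing phosphatidylglycerol.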